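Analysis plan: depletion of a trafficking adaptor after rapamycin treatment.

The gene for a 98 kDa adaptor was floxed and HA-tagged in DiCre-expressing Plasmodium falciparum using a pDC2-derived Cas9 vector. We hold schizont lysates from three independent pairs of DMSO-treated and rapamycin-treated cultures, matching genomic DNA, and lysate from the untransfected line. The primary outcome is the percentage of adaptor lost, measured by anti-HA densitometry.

Band identity will be established before quantification. We will check the vector map for 3xHA on Cas9, which can persist after selection and produce signals near 168 and 95 kDa. Untransfected parasites cannot reveal either. An equally bright, unresolved 95 kDa band would make complete adaptor loss read as 50%.

If Cas9 carries HA, each gel will include a stage-matched line whose only HA protein is that Cas9. This control is valid only if its 168 kDa band is visible. We will extend electrophoresis to resolve 95 from 98 kDa, image uncut membranes and confirm excision by PCR.

The adaptor band must be absent from both controls and disappear after excision. Rapamycin-insensitive bands shared with the Cas9 control will be excluded. Using loading-normalised intensities, percentage loss equals 100 × (1 − rapamycin/DMSO).

Because the smaller species is only presumed to be a Cas9 fragment, we will also run plasmid PCR and an anti-Cas9 blot, which may miss fragments. Unresolved bands will require an adaptor-specific antibody or a verified Cas9-free clone.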